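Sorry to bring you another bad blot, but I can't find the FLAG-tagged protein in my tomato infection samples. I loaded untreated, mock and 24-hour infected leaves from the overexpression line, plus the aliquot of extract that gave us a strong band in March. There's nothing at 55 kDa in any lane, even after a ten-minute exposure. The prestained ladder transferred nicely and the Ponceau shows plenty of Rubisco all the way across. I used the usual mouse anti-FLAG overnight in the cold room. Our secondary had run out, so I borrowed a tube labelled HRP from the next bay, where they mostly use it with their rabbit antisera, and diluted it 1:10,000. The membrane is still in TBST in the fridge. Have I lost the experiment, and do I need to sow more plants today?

You probably haven't lost anything, and I wouldn't sow on the strength of this blot. The borrowed secondary is almost certainly anti-rabbit, which won't detect your mouse primary properly. Your March control is blank too, while the ladder and Ponceau look good, so the evidence points to detection.

Check the tube's full label or ask its owner, then reprobe the same membrane today. There is no need to strip it.

- Wash three times for five minutes in TBST, and reblock for 30 minutes in 5% milk.
- Incubate with anti-mouse HRP at 1:5,000 to 1:10,000 for an hour at room temperature. Keep azide out of the buffer, since it inhibits HRP.
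- Wash three times for ten minutes, add fresh ECL, and take exposures from ten seconds to several minutes.

The primary should still be bound, but if the membrane has been sitting for more than a few days, repeat the anti-FLAG incubation first. An HRP-conjugated anti-FLAG would also work if that is easier to borrow.

If the tube turns out to be anti-mouse, or the reprobe is blank, work through these:

- The ECL or conjugate may be dead. Add a microlitre of secondary to a little mixed substrate, which should glow strongly in the imager. If it doesn't, try another conjugate to see which reagent has failed.
- The primary may have deteriorated, especially if reused. Try a fresh dilution, alongside a dot blot of a known FLAG protein.
- The March extract may have degraded, leaving you without a valid control. Run a fresh extract from the line, made with protease inhibitors.

If the March band returns but the new lanes stay blank, re-extract any frozen tissue and check transgene expression before repeating the infection. Rubisco's large subunit also runs near 55 kDa and can distort your band or give background there, so include wild-type extract on the next gel.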